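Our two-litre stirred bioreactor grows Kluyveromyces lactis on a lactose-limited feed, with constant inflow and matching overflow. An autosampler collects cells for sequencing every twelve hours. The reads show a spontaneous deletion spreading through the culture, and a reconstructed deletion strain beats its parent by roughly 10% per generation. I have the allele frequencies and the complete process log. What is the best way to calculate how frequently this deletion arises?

Your reactor operates as a chemostat, so infer the rate by fitting stochastic simulations of lactose-dependent division, washout and mutation, beginning at inoculation and including other beneficial mutants. With an advantage this large, the customary Wright–Fisher model gets fitness right but can overshoot the rate severalfold, even with matched population size and an excellent fit.

If you prefer Wright–Fisher software, first give it simulated reactor trajectories with known rates. Calculate the ratio of estimated to true rate, then divide your real estimate by it. The factor needs measuring for your own reactor.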